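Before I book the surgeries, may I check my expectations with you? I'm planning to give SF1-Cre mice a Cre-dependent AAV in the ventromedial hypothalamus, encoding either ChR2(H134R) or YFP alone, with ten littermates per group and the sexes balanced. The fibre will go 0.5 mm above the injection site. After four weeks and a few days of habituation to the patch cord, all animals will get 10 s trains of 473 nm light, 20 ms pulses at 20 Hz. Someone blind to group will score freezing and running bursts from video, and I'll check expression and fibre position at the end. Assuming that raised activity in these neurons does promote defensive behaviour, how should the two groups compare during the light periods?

I'll walk through what each step does besides its intended job. The Cre-dependent virus should confine expression to SF1 neurons, and four weeks is a normal interval for good expression. Surgery, viral load and fluorescent protein are shared by both groups, as is the Cre transgene. The fibre damages some overlying tissue, but stopping 0.5 mm short largely spares the target. The patch cord adds drag and handling stress, which habituation reduces in both groups.

The light also warms tissue and may be visible at the connector, so could it cause freezing by itself? At the usual few milliwatts, with a 40% duty cycle for ten seconds, I roughly estimate warming of a few tenths of a degree. A flash might prompt brief orienting or a pause. Either effect would have to provoke sustained defence to obscure the comparison, which is unlikely and would be evident in the YFP mice.

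Then there is the opsin itself. H134R closes relatively slowly and partly desensitises, so I wonder whether the neurons will follow 20 Hz. Some may fire twice during a 20 ms pulse or miss pulses late in a train. However, the 30 ms dark interval allows most channels to close, and 20 Hz is within this variant's usual working range. Your prediction only requires firing to rise. To overturn it, most illuminated cells would have to remain unrecruited or enter sustained depolarisation block, and neither is likely at ordinary expression and power. Imperfect following would only prevent you from claiming that the cells fired at exactly 20 Hz.

I expect the ChR2 mice to show clearly more freezing, running bursts or both during the light, beginning within seconds, while YFP mice stay near their baseline. Weaker activation should favour freezing, and stronger activation should favour running or jumping, sometimes followed by freezing after the light ends. I would book the surgeries as planned.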